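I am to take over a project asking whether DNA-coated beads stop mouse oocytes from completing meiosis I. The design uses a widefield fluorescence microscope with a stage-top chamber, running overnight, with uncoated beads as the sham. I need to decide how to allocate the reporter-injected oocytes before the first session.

I should leave part of each bead group in the incubator and count its polar bodies when I score the movies. Filmed shams could mislead me if the groups tolerate imaging differently. Confocal filming leaves most mouse germinal-vesicle oocytes carrying a transferred metaphase II spindle and chromosomes stuck before anaphase, a block they don't show unfilmed. Beads under widefield illumination may or may not behave similarly, and the incubator dishes are my check. I'll attribute an arrest to the DNA only as far as those dishes show a shortfall against shams.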